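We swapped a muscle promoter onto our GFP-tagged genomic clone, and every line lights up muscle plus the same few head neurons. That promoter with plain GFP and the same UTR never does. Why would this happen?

Your genomic clone probably contains a neuronal enhancer or alternative promoter, most likely in an intron. It stays active when you swap the upstream promoter, which explains why every line shows the same cells and plain GFP doesn't.

- For muscle-only expression, use the cDNA with the same promoter and UTR, adding synthetic introns if expression is weak.
- To confirm the cause, inject the tagged clone without a promoter. Glowing neurons would support an internal element, though a negative result could mean the enhancer needs a promoter.
- If you need the genomic version, delete large early introns first, checking for alternative first exons.

Those neurons may normally express your gene, so don't claim muscle-specific rescue from these lines.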